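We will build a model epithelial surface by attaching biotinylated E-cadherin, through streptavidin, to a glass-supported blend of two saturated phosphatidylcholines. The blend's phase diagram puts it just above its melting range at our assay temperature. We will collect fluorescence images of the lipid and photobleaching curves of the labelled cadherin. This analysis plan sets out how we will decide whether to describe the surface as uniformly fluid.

The customary analysis accepts even fluorescence and complete recovery as proof of one phase, but protein can travel around structures too small to see. The phase diagram, meanwhile, describes uncoated lipid. On 70:30 DMPC/DPPC at 37°C, neutravidin recovers completely while diffusing more slowly than on fully fluid bilayers. Limited imaging on a wafer also shows unidentified nanoscale features after coupling. Whether our blend behaves similarly needs checking.

We will therefore coat our blend, neighbouring compositions and a fully fluid reference, matching support and anchor fraction and confirming similar loading by fluorescence. Replicate bleaches at the assay temperature will give diffusion coefficients and mobile fractions. We will plot both against composition to find the plateau where they match the reference.

If either value for our blend falls short by more than replicate scatter, we will move well inside that plateau. Matching values will be reported as comparable mobility. We will also perform atomic force microscopy before and after coupling, at the same temperature, and write "uniform" only if the coated surface is.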